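A microbiologist would naturally assume that more antibiotic in an agar well gives a wider bacteria-free ring. Yet a hydrophobic peptide can produce a clear ring at a few micrograms and none at ten times that amount. The reason is unknown. The general warning is that water-shy materials can be active below a dose at which they seem inert.

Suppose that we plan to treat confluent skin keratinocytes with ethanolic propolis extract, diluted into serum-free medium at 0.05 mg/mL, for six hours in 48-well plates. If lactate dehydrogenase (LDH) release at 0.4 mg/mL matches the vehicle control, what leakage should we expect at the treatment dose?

Resinous propolis stands in for the peptide, and baseline LDH for the missing ring, so leakage at the lower dose could be greater. On intestinal cells, an ethanolic plant extract can damage membranes well below a seemingly safe dose, probably because it precipitates when concentrated. For propolis on keratinocytes this is only a suspicion, to be settled as follows.

1. Prepare twofold dilutions in ethanol, giving 0.4 to about 0.006 mg/mL when equal volumes are added to medium.
2. Read cell-free absorbance before and after brief centrifugation. Growing percentage losses indicate precipitation.
3. Measure LDH at six hours against vehicle and full-lysis controls.
4. Use 0.05 mg/mL only if it and all lower doses stay under 10% release.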